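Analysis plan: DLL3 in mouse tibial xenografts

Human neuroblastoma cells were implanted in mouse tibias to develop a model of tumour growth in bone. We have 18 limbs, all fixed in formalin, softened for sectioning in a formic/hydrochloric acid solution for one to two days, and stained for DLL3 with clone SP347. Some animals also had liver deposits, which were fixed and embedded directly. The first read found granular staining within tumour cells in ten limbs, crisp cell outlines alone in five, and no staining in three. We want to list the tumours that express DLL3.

The five limbs with outlines alone will be withheld from the positive list. Counting all fifteen stained limbs would assume that acid can only remove signal. However, a day or two in strong acid can also give DLL3-negative cells a membranous stain with SP347, even after formalin fixation.

1. We will confirm the solution's composition and each limb's exposure time from the bench records.

2. Cytoplasmic and membranous staining will be recorded separately. The ten limbs with granular cytoplasmic staining show the pattern of genuine expression and will be listed as positive, although their intensity may be understated. The three unstained limbs will carry a warning that weak expression could have been lost.

3. The five membranous-only limbs will be reported as "indeterminate, possible decalcification artefact", whatever proportion of cells stains. They will not be counted as negative, since true signal may have been erased.

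4. We will seek undecalcified tumour from those limbs, with liver deposits as a second choice because they are different lesions. Restaining the tibial blocks cannot reverse the damage, and routinely processed controls cannot reveal it.

5. Replicate pellets of known negative, low-expressing and higher-expressing cells will go through our process for the actual exposure times. Matched pellets will receive only 24 hours in neutral buffered formalin. The negative pellets are essential because they expose false staining. We will also test the gentler formic acid/sodium formate at pH 2.2 for future limbs.

6. Two readers will assess fresh sections for localisation and calculate H-score = 1 × percent weak + 2 × percent moderate + 3 × percent strong cells, giving 0–300. A process will pass only if negatives stay negative, low expressers remain detectable, the pattern is preserved, and score shifts are comparable to replicate and reader variation.

Evidence for the artefact is limited to cell lines, so we will apply no correction factor or assumed false-positive rate.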